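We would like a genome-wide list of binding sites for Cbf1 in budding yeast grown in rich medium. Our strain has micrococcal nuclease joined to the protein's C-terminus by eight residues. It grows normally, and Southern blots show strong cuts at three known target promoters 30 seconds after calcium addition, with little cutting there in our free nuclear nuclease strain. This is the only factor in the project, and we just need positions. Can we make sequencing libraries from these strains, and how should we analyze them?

Yes, use the strains you have. A short linker is a concern when a fusion is untested or when one cassette must suit several proteins. Some fusions then fail to cut, probably because the tagged end sits too far from DNA, and about 33 residues is the safer starting point. Your blots show that this fusion already cuts its targets quickly and specifically. It evidently has enough reach, so there is no reason to rebuild it.

1. Grow replicate cultures of both strains under the conditions used for the blots, and permeabilize them in the same way.
2. Add calcium and stop the reactions at about 30 seconds. Have the stop solution ready so that timing is consistent among tubes.
3. Purify the DNA, prepare libraries from the small fragments, and sequence them. Map the reads and count fragment ends at every base.
4. Scale each library by multiplying its counts by genome size divided by its mapped fragments. Subtract the scaled free nuclease track from the Cbf1 track.
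5. Call peaks and retain those that recur across replicates. Check that known sites, including your three promoters, stand well above random regions. Enrichment on the order of tenfold or more is a reasonable expectation.
6. Align strong motif matches (p < 0.001) and average the ends per base over 100 bp windows to confirm that cuts cluster around the motif. Cutting on both flanks is perfectly acceptable for locating sites.

You do not need a 20-minute digest. Should you collect one, keep any additional peaks with poor motifs off the main list until another assay supports them. You can also compare their DNA shape and distance from strong sites with those of random positions given the same motif search and alignment. The reproducible early peaks are the list to report.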